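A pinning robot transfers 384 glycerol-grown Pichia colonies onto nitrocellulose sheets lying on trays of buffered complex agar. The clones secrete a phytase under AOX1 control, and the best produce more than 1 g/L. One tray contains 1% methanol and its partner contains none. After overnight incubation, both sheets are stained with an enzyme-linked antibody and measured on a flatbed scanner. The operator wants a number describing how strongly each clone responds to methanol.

The usual calculation subtracts each methanol-free spot from its induced partner. Its flaw is that a strong secretor may stain fully on both sheets, so the best clones can score zero.

To see why, let q be the induced secretion rate, t the collection time, and f the fraction of that rate reached without methanol after leaving glycerol. The two spots collect about qt and fqt. Approximate the scanned darkness as

D = B + k × min(P, S),

where B is background, k is a constant, P is captured protein and S is the amount that saturates the stain. The difference between partners is then

ΔD = k × [min(qt, S) − min(fqt, S)].

For a weak secretor, qt is below S and ΔD = kqt(1 − f), which reflects induction. Once fqt reaches S, ΔD is zero however large the true induction is. Intermediate doses also exceed S, so neither finer dosing nor a better scanner recovers the difference.

The procedure follows from this.

1. Obtain B from empty-vector spots, for which P is truly zero. If they stain, suspect endogenous phosphatase or nonspecific antibody binding.
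2. Pin these and a known strong secretor with the clones across 0–1% methanol, sampling closely at 0.01–0.3%. Incubate methanol-free trays separately.
3. Wash away cells, whose phosphatases convert NBT/BCIP. Fix one development time per antigen, allowing for color within 30 seconds.
4. Choose the dose from the clones of interest. Weak secretors may respond around 0.05–0.2% and screen well at 0.2–0.3%.
5. Mark clones that are dark throughout as unresolved, and compare serially diluted supernatants from density-matched cultures by Western blot. Pilot any attempt to reduce t by shorter incubation or f by glucose repression.

This model is plausible but untested, and the supporting evidence is sparse. Check it with the isolated trays and dilutions, and do not extend it to liquid yields or other media.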